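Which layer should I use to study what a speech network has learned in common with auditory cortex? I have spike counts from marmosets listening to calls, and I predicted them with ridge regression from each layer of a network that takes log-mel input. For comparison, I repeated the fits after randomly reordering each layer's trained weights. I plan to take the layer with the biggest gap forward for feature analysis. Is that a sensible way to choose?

Rebuild the comparison before choosing. Reordering trained weights can destroy sound information that an untrained network would pass on, so your biggest gap may just mark the most damaged layer.

Create the architecture with its default initialization, using several seeds and the same fixed preprocessing. Load no trained weights or normalization statistics. Then fit your regression directly to the log-mel input, with the same lags. Early untrained layers should roughly match that score. If they fall far short, look for saturated or silent units. Once they pass, rank layers by trained score minus mean freshly initialized score.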